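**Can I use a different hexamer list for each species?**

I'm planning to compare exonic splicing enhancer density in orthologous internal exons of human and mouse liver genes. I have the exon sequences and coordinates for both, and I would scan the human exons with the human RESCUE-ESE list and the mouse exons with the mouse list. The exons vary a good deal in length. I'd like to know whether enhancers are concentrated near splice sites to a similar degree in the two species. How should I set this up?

**Best answer**

A quick count of hits per exon would make long exons look rich in enhancers simply because they offer more places to match, and it would hide where the hits lie. You need densities, calculated separately for the ends and the middle.

Your choice of lists is fine. A species' own list becomes a problem when it favours amino acids that are avoided near that species' exon boundaries, as the mostly C-rich zebrafish list does. Scanning with such a list might understate or reverse enrichment at the ends. You are using the human and mouse lists on their own species, and both agree with their species' boundary trends. The amino acids they favour tend to be those preferred near the boundaries, so you can go straight to the scan.

1. Put every exon in the orientation of its transcript, and remove duplicates arising from shared exons in different isoforms.
2. Define a 5′ flank, a 3′ flank and a central core, using the same widths in both species. Keep orthologous pairs in which both exons are long enough for these regions not to overlap.
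3. Slide a six-base window along each region, one base at a time. Count a match whenever the window appears in that species' list, including overlapping matches.
4. Divide matches by the number of windows. A region of L bases has L − 5 windows.
5. Subtract each exon's core density from each of its flank densities. A positive value means enrichment at that end. Using the core as a baseline helps here, since the overall match rate depends partly on how many hexamers a list contains.
6. Compare these values between orthologues, keeping the two ends separate, and obtain confidence intervals by resampling genes.

Run each species with its own list as planned, and report the flank and core densities alongside their differences.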